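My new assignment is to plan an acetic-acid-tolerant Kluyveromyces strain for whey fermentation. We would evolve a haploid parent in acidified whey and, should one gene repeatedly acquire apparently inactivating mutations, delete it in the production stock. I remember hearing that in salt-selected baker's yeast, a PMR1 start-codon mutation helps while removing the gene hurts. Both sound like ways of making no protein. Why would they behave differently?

The difference itself is real. Haploid S288c with an evolved PMR1 start loss or missense change resists high-NaCl plates, and the deletion is more sensitive than wild type. For the reason, I can only offer candidates: some protein or regulatory DNA could survive in the evolved versions, or they could be complete nulls while the deletion also affects the gene next door. Their shared lithium resistance and raised ENA1 reporter signal warn me that agreement in a related assay is no assurance.

Copying the exact mutation tests its effect under either explanation. For Kluyveromyces, I should treat a reversal as a risk to check. I will put one apparent null into the parent's native locus, match any marker in the control, and compare it with the deletion, parent and evolved clone. I will use ordinary whey and the same acidified whey, in the vessels used for selection.

I will approve the deletion only if both it and the reconstruction match the evolved clone. Failing that, I will rebuild several evolved alleles and advance one that reproduces the tolerance.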